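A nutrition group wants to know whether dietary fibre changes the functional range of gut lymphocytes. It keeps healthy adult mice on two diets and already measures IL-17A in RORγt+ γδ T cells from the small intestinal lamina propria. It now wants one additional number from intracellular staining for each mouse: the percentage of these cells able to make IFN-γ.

A cell stains positive only if it is capable of making the cytokine and the stimulus elicits it. Among N live RORγt+ γδ T cells, let D stain for both IFN-γ and IL-17A, and S for IFN-γ alone. With B as the monensin-only percentage, inducible capacity is 100 × (D + S) / N − B.

Both counts depend on the stimulus. PMA and ionomycin alone leave them near zero. Priming with IL-12 or IL-23 gives similar S, but IL-23 gives larger D, plausibly because these cells retain the IL-23 receptor while acquiring Tbet. Using IL-12 therefore shrinks the total and could hide a dietary effect on double producers.

It follows that priming should use mouse IL-23. Give 40 ng/mL for 3 hours in complete medium at 37°C without a transport inhibitor. Then add PMA to 50 ng/mL, ionomycin to 750 ng/mL and monensin as GolgiStop to 1 µL/mL, and stain 3.5 hours later. Report both subsets and the stimulus.

The IL-23 advantage rests on little data, so check it on each diet against paired wells primed with 20 ng/mL IL-12.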